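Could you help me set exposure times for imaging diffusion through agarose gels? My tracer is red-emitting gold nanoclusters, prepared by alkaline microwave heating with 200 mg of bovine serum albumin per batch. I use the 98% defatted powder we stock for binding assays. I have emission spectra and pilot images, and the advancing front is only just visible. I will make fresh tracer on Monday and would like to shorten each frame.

Brighten the tracer before fixing the exposure, since camera adjustments cannot recover the emission lost by using lipid-stripped albumin.

Halve Monday's batch as soon as it is made. Give one half 154 µL of 15 mg/mL ethanolic palmitic acid, a sixfold molar ratio, and give the other plain ethanol. Expect about 1.25 times the quantum yield, potentially allowing frames a fifth shorter. That benefit is unverified in gels, so image both halves on the same day.

To skip supplementation in future, order albumin with its fatty acids retained, and above all keep purity at 98% or higher.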